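Genome assembly is meant to rebuild a bacterium's full gene set from fragments. With short unpaired reads, I learn, repeated clusters of transfer RNA genes drop out whole, although the total length looks nearly right.

PCR copy-number typing has its own blind spot. One variant under a primer can hide a gene copy, leaving a convincing integer that is one too small. The mechanisms differ, but both methods recover selectively while looking complete.

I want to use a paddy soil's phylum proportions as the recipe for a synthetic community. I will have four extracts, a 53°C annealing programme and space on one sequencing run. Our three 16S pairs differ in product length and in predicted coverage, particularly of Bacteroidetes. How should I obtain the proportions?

My read table will look complete too, with poorly amplified lineages as its lost genes. But those examples concern counts that fall, whereas my shares must total one, so some will rise. Even a badly matched phylum can be among the gainers, perhaps because its rivals fare worse. If I added extra Bacteroidetes to compensate for the prediction, I might compound the error.

Since coverage won't reliably tell me whether a group reads high or low, I need to measure that. I'll compare weighted scores with bare mismatch totals, which may mirror sequencing better, and run all three pairs on the four extracts. Those same extracts get qPCR for total bacteria and each main group. I'll take the recipe from the pair with the least inflation and depletion relative to qPCR.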